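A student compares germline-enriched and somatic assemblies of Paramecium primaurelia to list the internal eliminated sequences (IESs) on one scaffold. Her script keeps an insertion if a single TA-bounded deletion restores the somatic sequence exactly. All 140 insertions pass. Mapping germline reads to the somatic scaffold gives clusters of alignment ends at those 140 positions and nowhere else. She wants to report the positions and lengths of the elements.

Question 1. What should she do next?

She should report the 140 calls as they stand, with one IES per junction.

Question 2. When would her script lose real elements?

Two IESs separated by a few retained bases can align as one insertion. Deleting between the outermost TAs also removes retained DNA, so the script rejects both. Rejected insertions and sites found only by reads then need testing as two deletions.

Question 3. Does she need that test?

She does not. Every insertion restored its junction exactly, and every read cluster has a call, so nothing remains to split.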